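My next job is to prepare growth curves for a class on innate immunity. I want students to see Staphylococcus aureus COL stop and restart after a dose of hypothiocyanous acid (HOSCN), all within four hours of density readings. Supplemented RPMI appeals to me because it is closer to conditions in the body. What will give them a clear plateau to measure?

What I need most is a visible stall, and RPMI will not supply one. COL grows on there without notable delay even at 250 µM HOSCN, so my students could wrongly decide that the oxidant does nothing. The reason is unknown, but LB behaves differently: I can expect a plateau of about an hour near 135 µM and two hours at 250 µM, then normal growth. Both fit my schedule. I will use LB, dose at an OD540 of 0.5 with 0, 136 and 250 µM fresh HOSCN, and plot the curves together.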